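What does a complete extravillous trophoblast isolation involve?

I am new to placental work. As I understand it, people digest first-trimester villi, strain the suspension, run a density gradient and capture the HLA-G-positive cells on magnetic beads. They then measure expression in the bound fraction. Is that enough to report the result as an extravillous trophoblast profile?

It takes one more stage, which is to inspect the bound material and sort it by size. The villous surface is a syncytium that shatters during digestion. Its fragments show weak HLA-G staining and can persist through 70 µm straining, Percoll and bead capture. In a bulk lysate, their hormone transcripts become part of your profile.

Use bright field and Hoechst to count several hundred objects from the chilled eluate. Extravillous trophoblasts are small and have one nucleus, whereas fragments span about 25–80 µm and hold about 5–15. Working under a microscope with a sparse suspension, use a micropipette to remove the fragments, or to collect the small cells if you need only a few. Verify by recounting, then wash and lyse. CGB expression should be much lower than in a sample of the fragments.

The supporting evidence is narrow, so see what your own preparations contain. Removal is less important for single-cell sequencing, where contaminants can be clustered out, and probably for decidua dissected free of villi.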